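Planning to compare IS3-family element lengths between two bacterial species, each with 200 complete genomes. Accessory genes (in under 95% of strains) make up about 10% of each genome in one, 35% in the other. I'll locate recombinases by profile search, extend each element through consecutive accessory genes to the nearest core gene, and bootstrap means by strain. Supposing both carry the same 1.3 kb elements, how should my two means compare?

I start with what sets the ends of each element. The profile search finds the transposase, but the boundaries come from the nearest core genes, so what I'm measuring is the accessory stretch in which the insertion sequence sits. A copy inserted between two core genes comes out near 1.3 kb. The same copy inside a 30 kb island can come out near 30 kb.

Would that inflation be small, or equal enough to cancel? I can try a rough model with 1 kb genes scattered independently. The expected number of accessory neighbours on each side is p/(1 − p), where p is the accessory fraction. At 10%, that adds about 0.2 kb across both sides, giving 1.5 kb. At 35%, it adds about 1.1 kb, giving 2.4 kb. So I get a difference of roughly 60% from identical elements.

Real accessory genes cluster in islands, prophages and plasmids, where insertion sequences also tend to accumulate. That probably raises both means well above my estimates, since a few long blocks can dominate an average. The exact gap depends on how each species arranges its accessory DNA, but erasing it would require the 10% species to concentrate its copies in unusually long blocks, which I wouldn't assume. Bootstrapping by strain only resamples the same boundary error, and could put tight intervals around a false difference.

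I therefore expect both means to exceed 1.3 kb, with the 35% species appearing clearly longer, possibly by several kilobases, although the elements are identical. To compare true lengths, I would define the ends by terminal inverted repeats and target-site duplications, or by aligning occupied and empty sites across strains, which complete genomes make practical. I would report the distance between core genes separately, as the size of the surrounding accessory region.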